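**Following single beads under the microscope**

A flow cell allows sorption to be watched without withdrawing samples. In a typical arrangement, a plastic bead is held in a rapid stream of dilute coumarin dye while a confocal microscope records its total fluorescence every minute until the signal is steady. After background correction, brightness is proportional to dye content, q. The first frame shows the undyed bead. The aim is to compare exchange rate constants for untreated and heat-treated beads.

Continuous flow holds the outside concentration steady, but a diffusion layer must still develop within the bead. Until it does, dye enters unusually fast. A single exponential anchored at zero can follow the trace convincingly while overstating k by as much as an order of magnitude. Because treatment can alter this error, the comparison may come out backwards.

Exclude the (0,0) frame and fit q = qe − (qe − q0)exp(−kt), allowing both the plateau qe and the early uptake q0 to vary. Retaining that frame restores much of the error.

Frequent imaging also makes it practical to fit the transient itself:

dq/dt = r0·exp(−t/τ) + k(qe − q)[1 − exp(−t/τ)]

Integrate numerically from zero with positive parameters, starting from the preceding estimates. Try several relaxation times τ, setting the initial rate r0 near q0/τ. Adopt this model when different starts converge and systematic early residuals disappear. If the transient is over by the first exposed frame, retain the free-intercept result. An improved fit alone does not establish diffusion as the cause, so also inspect the images for dye moving inward.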